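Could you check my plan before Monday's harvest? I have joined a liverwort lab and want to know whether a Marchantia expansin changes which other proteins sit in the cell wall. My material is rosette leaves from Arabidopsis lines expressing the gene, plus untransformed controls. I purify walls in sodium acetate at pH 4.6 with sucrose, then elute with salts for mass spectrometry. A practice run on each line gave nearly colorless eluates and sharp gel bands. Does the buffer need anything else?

Most people would start with the standard acetate preparation, and you should too. It needs changing when tissue darkens in acid, as mature Marchantia thalli do. Their phenolics oxidize despite dithiothreitol (DTT), and gel filtration cannot clear the products, so 10 mM tris(2-carboxyethyl)phosphine goes in with 20 mM DTT and polyvinylpolypyrrolidone before grinding. In your experiment, only the gene comes from Marchantia. The tissue is Arabidopsis, and every line already extracts cleanly. Keep your buffer, purify the walls, elute with calcium chloride and lithium chloride, and desalt for analysis.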